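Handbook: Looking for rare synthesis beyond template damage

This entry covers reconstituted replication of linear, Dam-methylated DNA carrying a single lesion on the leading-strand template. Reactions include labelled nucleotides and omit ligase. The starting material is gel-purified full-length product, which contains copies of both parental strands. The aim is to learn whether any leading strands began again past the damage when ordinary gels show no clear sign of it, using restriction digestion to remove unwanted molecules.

The sample includes lagging-strand daughters, which can resist cleavage 20 nt past the lesion.

1. Build templates with three different sites staggered from about 20 to 85 nt downstream, because re-priming gaps can span them while contaminants rarely escape all three.
2. Digest with DpnI plus the nearest one, two or three enzymes. The distances have only qualitative support and need checking.
3. Examine survivors on native/denaturing two-dimensional gels, because contaminants also pass downstream duplex tests.
4. Use the shortest window that eliminates Okazaki fragments but retains stalled and restart strands, since wider windows sacrifice more short gaps.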